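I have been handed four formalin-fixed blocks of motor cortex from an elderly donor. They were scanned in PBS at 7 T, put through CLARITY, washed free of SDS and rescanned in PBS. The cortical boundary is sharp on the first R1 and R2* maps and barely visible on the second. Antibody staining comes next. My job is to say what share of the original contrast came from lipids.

Before I credit lipids, I need to know how big these blocks are now. Cleared tissue can reach about triple its volume, and PBS does not undo that. Whatever protein remains would be spread through extra water, flattening the maps and inflating my answer.

So staining has to wait. I will soak the blocks in 47.5% 2,2′-thiodiethanol (TDE) until size and rates stop changing, then scan them beside a vial of that solution. I will segment grey and white matter at every stage to confirm that both end up near their starting volumes. Some contrast may reappear.

For each rate, I will take C as white minus grey and report 1 − C(after)/C(baseline) twice, once for PBS and once for TDE.

I cannot call either a pure lipid share. TDE changes relaxation and has its own proton signal, so I must look at the vial and echo decays. Adjacent tissue needs iron and lipid stains too. Evidence for the recovery is thin and qualitative, so I will measure its size myself.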